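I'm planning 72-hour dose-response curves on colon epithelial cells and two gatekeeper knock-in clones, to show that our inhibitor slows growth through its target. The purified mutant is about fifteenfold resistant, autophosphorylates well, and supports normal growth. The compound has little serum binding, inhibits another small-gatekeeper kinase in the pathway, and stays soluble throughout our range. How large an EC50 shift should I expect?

Your confidence in the modified enzyme rests largely on an output that could be reached another way. When a fallback fills a gap, totals conceal the handover. Bacteria engineered to put phosphoserine into a protein can give excellent yields while mostly inserting ordinary amino acids.

Growth is your yield, and the other kinase is your possible fallback. A gatekeeper mutant can be half as active in normally growing cells, probably thanks to such help. Because your compound inhibits the likely helper, you could see no shift, or a modestly lower EC50, and wrongly declare it off-target. With evidence from just one kinase, I can't give you a number.

Autophosphorylation can survive a loss of useful activity, so assay a separate substrate with matched enzyme amounts and no inhibitor. Add three compounds to your plates: a selective inhibitor of the helper, a helper-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Replicate enough to resolve 1.5-fold shifts. Increased sensitivity to the first alone would point to a confounded comparison, without proving your target.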